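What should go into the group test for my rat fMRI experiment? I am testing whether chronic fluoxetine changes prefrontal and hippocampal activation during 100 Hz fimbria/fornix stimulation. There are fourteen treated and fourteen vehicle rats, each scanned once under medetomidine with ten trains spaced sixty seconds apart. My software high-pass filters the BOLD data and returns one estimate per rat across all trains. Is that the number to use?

Not yet. Turn off that filter, divide each hippocampal trace by its initial baseline, hide the treatment codes and look at train one. Expect roughly half the rats to recover promptly and the rest to stay elevated, probably because of afterdischarges. The second kind have bigger late hippocampal responses and can have weaker prefrontal ones. An uneven mix can mimic or mask a fluoxetine effect, even if you skip the early trains.

If recovery times fall into two clusters, cut between them and use that label for both regions. Get each response as 100 × (signal / baseline − 1), with the previous 12 seconds as baseline. Your number is each rat's mean over trains five to ten, and it goes into amplitude ~ treatment × state. You will have around seven rats per cell. If only the prolonged class is usable, draw conclusions for that class only.

Publish the class counts and unsplit comparison too, as fluoxetine might shift class membership and bias the split analysis. This approach rests on small samples, so record hippocampal activity to confirm afterdischarges if you can.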